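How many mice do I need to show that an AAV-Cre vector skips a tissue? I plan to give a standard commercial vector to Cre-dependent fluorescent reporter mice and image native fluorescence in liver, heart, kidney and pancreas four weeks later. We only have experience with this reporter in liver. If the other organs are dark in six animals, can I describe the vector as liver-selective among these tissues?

First confirm that your reporter can light up the heart, kidney and pancreatic cells you want to exclude. Cross it to a germline Cre deleter, take offspring that inherit the recombined allele in every cell, and image their organs at your planned age with your planned fixation and settings. Score individual cell types, because a bright organ can contain a dark population.

This matters more than group size, since a cell type that a reporter displays poorly goes missing in every mouse. For example, TRE-tdTomato-sypGFP barely shows tagged mitral cells in the olfactory bulb, perhaps through transgene silencing, although nearby neurons are bright. That is a tTA-dependent line, and your directly Cre-dependent one could well be fine. The deleter cross will tell you.

For any cell type that is faint in the control, repeat the injection in a second reporter line that displays it, with the same vector lot, dose, route, age and interval. Read the two sets together. Keep your six mice, and claim selectivity only against cell types that a reporter clearly shows when recombined.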